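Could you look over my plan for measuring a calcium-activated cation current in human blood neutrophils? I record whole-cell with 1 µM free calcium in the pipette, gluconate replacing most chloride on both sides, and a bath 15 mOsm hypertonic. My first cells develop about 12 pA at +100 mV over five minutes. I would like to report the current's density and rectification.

Add 100 µM NPPB to the bath throughout, because some of that current may be anionic. Dialysis activates the neutrophil's swelling-activated anion current even in a slightly hypertonic bath. Gluconate carries it with about one-sixth of chloride's permeability, enough to distort both density and rectification at your amplitudes.

First check that NPPB spares your channel, ideally in amphotericin perforated patch, where the anion current stays essentially absent. You could also collect your data that way if you raise calcium without the pipette. Finally, exchange bath gluconate for chloride, matching free divalents and correcting junction potentials. Increased outward current means incomplete block.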